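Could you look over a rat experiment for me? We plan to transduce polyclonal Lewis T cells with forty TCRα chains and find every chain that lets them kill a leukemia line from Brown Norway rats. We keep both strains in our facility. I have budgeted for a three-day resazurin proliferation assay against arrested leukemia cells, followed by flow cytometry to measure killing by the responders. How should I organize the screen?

The usual route is to advance only tumor responders, but a chain can confer killing without giving a proliferation signal. In C57BL/6 mouse cells tested against P815 in vitro, that route loses about half the killers, which do respond to splenocytes of the tumor's haplotype. Whether rats behave alike is unknown, so protect your list with both stimulators.

Starting from the mouse conditions, culture 100,000 T cells for 72 hours with either 50,000 mitomycin-treated leukemia cells or 300,000 mitomycin-treated Brown Norway splenocytes. Advance any chain that, on either plate, significantly exceeds its unstimulated or syngeneic background and the untransduced and vector-only responses. Keep those that then kill the leukemia above both controls and spare a Lewis tumor. If the splenocytes lack the target antigen, test all forty directly for killing.

To justify tumor-only screens later, test nearly all the tumor plate's rejects for killing, including a known killer, vector-only cells and the Lewis tumor. Drop the splenocytes only if the known killer works and no reject kills specifically.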